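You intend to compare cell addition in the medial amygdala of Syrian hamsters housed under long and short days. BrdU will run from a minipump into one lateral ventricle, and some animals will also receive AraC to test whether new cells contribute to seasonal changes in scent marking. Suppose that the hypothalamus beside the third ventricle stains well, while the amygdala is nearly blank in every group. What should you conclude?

A cell appears in a BrdU count only if enough label reached it while it was copying its DNA. In rats, ventricular infusion gives abundant periventricular labeling with little or none laterally, probably because effective levels occur only near the ventricles. Ventricular AraC also leaves rat medial amygdala counts about unchanged. That is reason to check delivery in hamsters before trusting a blank section.

To test the labeling, inject BrdU intraperitoneally every day of treatment in all groups. The customary range is 50–200 mg/kg. Choose the lowest dose that gives dependable counts without slowing growth, and read counts as relative.

To test the blockade, give those injections to a few AraC and vehicle hamsters at your intended age, dose and duration. Compute 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and for a periventricular positive control. No fall in either calls for examining pumps, dose and sample size. A fall confined to the control makes local infusion the next thing to try.

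Set the blank sections aside, and interpret scent marking only after demonstrating amygdala knockdown.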